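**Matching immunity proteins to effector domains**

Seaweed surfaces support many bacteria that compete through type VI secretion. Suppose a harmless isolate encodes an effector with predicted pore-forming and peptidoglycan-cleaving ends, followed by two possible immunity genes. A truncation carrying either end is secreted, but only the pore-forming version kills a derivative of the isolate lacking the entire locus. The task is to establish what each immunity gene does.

Repeat the competitions with a second species that is sensitive to periplasmic expression of the peptidoglycan-cleaving domain. The producer's species may tolerate that enzyme even without immunity, leaving both enzyme and partner undetected.

Use an attacker cleared of its native antibacterial effectors, whose killing would otherwise mask the result, and confirm that it still secretes Hcp. Deliver each truncation into prey expressing neither, either, or both candidates. Protection by just one candidate identifies a pair. If the domain still kills nothing, explore other species or conditions before declaring it inactive.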